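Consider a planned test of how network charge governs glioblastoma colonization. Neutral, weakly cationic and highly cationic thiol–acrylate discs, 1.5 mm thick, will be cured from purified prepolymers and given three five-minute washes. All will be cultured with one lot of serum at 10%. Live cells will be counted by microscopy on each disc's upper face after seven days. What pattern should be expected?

Cells growing on the surrounding plastic often confuse such assays, but counting only the disc face excludes them. More consequential is the mismatch between minutes of washing and a millimetre-scale solid. Large molecules left unattached during synthesis need far longer to diffuse out. If they interfere with cells, the best performer may just be the composition least sensitive to them.

Which composition that is must be learned by experiment, and in this system it is the highly cationic one. Expect it to be well populated, with neutral discs perhaps tenfold lower and weakly charged discs also sparse. Read naively, this says that colonization demands charge.

Yet most of that deficit can disappear when the cured gels are purified. Clean prepolymers and short washes leave an inhibition, probably from leachables, that strong charge disguises. The evidence is narrow, so build in the comparison. Dialyze a second set of each formulation for several days in abundant water, changed daily, and disinfect for one hour in 70% ethanol. After sterile PBS washes, seed it together with rinse-only and ethanol-only discs. Look for a large gain on neutral and weakly charged discs, with little change on the highly cationic ones.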